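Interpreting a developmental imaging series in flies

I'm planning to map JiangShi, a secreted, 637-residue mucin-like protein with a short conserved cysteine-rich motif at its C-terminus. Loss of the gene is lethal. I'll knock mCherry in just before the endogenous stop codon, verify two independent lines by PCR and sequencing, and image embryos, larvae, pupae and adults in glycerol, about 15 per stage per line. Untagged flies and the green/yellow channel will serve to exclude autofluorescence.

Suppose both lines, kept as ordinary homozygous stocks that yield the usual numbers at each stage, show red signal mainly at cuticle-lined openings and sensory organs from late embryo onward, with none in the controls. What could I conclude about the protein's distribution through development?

A knock-in just before the stop codon keeps the gene's own regulatory sequences and signal peptide, so the fusion is made at the normal times and places, and its fluorescence shows where it accumulates after secretion.

Placing roughly 27 kDa of mCherry beside a conserved motif could in principle disable the protein and misplace it. However, loss of JiangShi is lethal, and in your homozygotes every copy is tagged. If the fusion failed to work or to reach its essential sites, those stocks would die or dwindle. Both yield normal numbers at every stage, so it is doing its job.

You can therefore conclude that JiangShi becomes detectable in late embryos and is concentrated at cuticle-lined openings and sensory organs through larval, pupal and adult life. Agreement between two verified lines argues against a line-specific artefact, and the controls exclude autofluorescence. This distribution fits a mucin-like coating where the animal meets its environment.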